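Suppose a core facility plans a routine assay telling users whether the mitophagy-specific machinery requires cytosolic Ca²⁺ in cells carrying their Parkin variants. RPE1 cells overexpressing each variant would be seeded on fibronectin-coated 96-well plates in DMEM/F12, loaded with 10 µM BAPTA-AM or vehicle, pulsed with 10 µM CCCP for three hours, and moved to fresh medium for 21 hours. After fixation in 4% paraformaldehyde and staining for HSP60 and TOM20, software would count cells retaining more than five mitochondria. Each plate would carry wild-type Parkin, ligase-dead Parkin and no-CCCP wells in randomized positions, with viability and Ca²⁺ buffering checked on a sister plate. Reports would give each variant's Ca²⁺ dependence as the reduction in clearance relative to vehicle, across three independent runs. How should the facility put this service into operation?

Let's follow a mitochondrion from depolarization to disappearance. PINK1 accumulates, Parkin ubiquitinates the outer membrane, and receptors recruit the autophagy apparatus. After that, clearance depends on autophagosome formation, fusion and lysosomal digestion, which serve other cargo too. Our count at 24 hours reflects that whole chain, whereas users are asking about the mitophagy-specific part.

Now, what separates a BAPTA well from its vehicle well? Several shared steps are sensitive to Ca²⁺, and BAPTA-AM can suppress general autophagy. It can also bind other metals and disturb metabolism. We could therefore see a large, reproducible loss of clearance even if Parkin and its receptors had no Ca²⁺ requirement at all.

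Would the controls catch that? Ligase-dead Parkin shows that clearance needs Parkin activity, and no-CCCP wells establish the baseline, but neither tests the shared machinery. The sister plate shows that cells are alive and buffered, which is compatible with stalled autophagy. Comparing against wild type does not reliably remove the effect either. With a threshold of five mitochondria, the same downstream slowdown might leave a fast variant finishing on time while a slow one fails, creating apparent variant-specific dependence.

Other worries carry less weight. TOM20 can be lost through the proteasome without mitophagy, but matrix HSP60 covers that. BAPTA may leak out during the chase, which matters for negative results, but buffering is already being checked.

What we can adjust is the dose, and reasoning will not tell us where general autophagy gives way. Measurements in these cells suggest that the customary 10 µM can shut down flux, while about 5 µM spares it and still reduces clearance. That rests on few doses, so we should locate the window ourselves.

First, load wild-type Parkin cells with vehicle or 2.5, 5 or 10 µM BAPTA-AM exactly as the service will, with and without CCCP. Next, treat paired wells with or without 200 nM bafilomycin A1 for two hours and blot for LC3. After normalizing for loading, subtract LC3-II without bafilomycin from LC3-II with it to obtain flux. Reject any dose that lowers flux relative to vehicle, however striking its effect on mitochondria. Finally, confirm that a remaining dose still reduces clearance at 24 hours.

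We should launch at that dose, most likely 5 µM. Preserved flux also argues against metal binding or metabolic stress having disabled the shared pathway, although reports should say BAPTA-sensitive because subtler side effects remain possible.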